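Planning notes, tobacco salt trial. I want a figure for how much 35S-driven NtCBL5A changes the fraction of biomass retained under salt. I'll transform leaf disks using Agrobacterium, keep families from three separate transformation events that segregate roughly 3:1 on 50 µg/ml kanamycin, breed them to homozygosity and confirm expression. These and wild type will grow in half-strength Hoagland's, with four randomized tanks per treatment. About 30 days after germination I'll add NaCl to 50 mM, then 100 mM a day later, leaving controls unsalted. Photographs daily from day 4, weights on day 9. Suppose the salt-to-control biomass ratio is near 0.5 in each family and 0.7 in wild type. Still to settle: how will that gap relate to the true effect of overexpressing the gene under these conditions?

The gap measures the gene's effect provided that overexpression is the only relevant difference shared by the transgenic families. One alternative is that insertion damage or tissue culture variation causes salt sensitivity. That is credible for a single line, but here three independent events would each need to acquire a defect of similar size and direction. Their agreement near 0.5 makes this unlikely, and the 3:1 segregation argues against multiple unlinked active insertions.

Kanamycin selection is another shared difference, since seedlings raised on antibiotic could enter the trial weaker than wild type. However, selection here serves to identify the families, and their homozygous descendants need none. The usual resistance marker has no evident route to a substantial change in salt tolerance. Dividing by each family's own unsalted control also removes most general differences in vigor, so a marker effect would have to be both large and specific to salt.

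Starting biomass deserves a thought because the final weights include about 30 days of growth before treatment. This makes the ratio less responsive than a measure of new growth alone. But the quantity wanted is the fraction of biomass retained, and young hydroponic tobacco grows enough in nine days for a clear difference to develop. The stepped salt addition reduces osmotic shock and applies equally to all genotypes.

The observed gap should therefore be close to the true effect, with no reason to expect substantial inflation or shrinkage. Overexpressing NtCBL5A lowers retained biomass from about 70% to about 50%, a fall of roughly 20 percentage points, or 29% relative to the wild-type ratio. That can be reported as increased salt sensitivity from 35S-driven expression at day 9 of this 100 mM NaCl regime.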